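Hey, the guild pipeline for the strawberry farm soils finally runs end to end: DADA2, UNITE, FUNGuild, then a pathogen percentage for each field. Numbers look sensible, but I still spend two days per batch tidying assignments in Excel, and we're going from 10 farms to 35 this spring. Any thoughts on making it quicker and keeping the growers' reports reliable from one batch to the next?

Turn your Excel edits into one lookup table that a script applies after FUNGuild. Build it from the batches you've already tidied, with columns for taxon, final guild, strawberry relevance and reason. Have the script list only unseen taxa above about 0.5% of any sample, plus possible strawberry pathogens at any abundance. Review should shrink to an hour or two as the table fills. Test it by reproducing an old batch first.

For consistency, freeze the UNITE release, a local FUNGuild copy and your DADA2 settings. Match ASVs across batches by sequence, since their numbers change. Keep Probable and Highly Probable assignments, and report mixed guilds separately. Include a blank, a mock and an aliquot of the same frozen reference soil in every batch, and hold reports if these drift or a sample falls below, say, 10,000 reads.

Generate the reports from a Quarto or R Markdown template, showing Verticillium, Macrophomina and Fusarium individually alongside the total. Tell growers that read share is not a disease forecast: ITS cannot distinguish pathogenic Fusarium oxysporum from harmless strains, and fungal primers generally miss Phytophthora and Pythium. Confirm with targeted tests before anyone fumigates.

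Save database updates for the off-season, then rerun earlier batches so each farm's trend stays comparable.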